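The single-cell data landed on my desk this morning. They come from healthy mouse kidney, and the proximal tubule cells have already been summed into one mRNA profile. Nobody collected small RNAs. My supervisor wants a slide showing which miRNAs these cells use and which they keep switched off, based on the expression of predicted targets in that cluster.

Summing many cells still leaves me comparing genes within one profile, where only a downward shift says much about miRNA abundance. I should expect families with raised targets to be roughly as abundant as families with no shift. Even if a famous neuronal miRNA turns up among the raised ones, that example would not make the whole group scarcer.

I will keep genes above the median signal and use seed families with more than 50 expressed conserved targets. Against all expressed predicted targets, I will run one-sided Wilcoxon and Welch tests for lower log expression. I will also rank families by their count of targets below the background median divided by the count above. A family makes the slide with two supporting methods, taking p < 0.1 and a comparable number of leading ratios.

The slide will show tentative active families and have no "switched off" column. I will also plot 3′UTR length and GC content by group, since raised sets are typically longer and GC-poorer, which might account for their shift.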